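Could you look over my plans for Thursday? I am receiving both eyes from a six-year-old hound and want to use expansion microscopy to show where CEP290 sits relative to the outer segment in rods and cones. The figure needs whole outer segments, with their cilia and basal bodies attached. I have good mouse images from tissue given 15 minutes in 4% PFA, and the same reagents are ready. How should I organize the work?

Set aside an extra day for fixation, which is the change that matters most. After only 15 minutes, dog outer segments end up badly damaged and unevenly swollen, probably because their stacked membranes are not stabilized enough. The cilia still look fine, so your tubulin channel would give no warning.

1. Take off the cornea and remove the lens and vitreous. Give the eyecup **3 hours in 4% PFA and then 24 hours in 2% PFA**.
2. On Friday, cut 5 mm punches and lift the neural retina off the pigment epithelium. Keep these unfrozen, and reserve some tissue for an unexpanded section.
3. Anchor the punches in 2% acrylamide with 1.4% formaldehyde overnight at 37°C.
4. Soak them for 90 minutes in monomer solution lacking initiators. Then gel with initiators for 45 minutes on ice and 60 minutes at 37°C.
5. Heat in SDS buffer at 95°C for 90 minutes. Do not trim this step, since the longer fixation is only known to work with it.
6. Expand, and stain gel pieces for rhodopsin, cone arrestin, acetylated tubulin, centrin and CEP290.
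7. Judge preservation from the first two markers, looking for breaks or bulges absent from your unexpanded section.
8. Judge expansion separately. Final gel diameter over starting diameter should be near 4.2. The connecting cilium's tubulin width over 201 nm should be near 3.8, assuming that this mouse reference holds in dogs. Look for centrin inside the axoneme and CEP290 around it.

You may worry about so much crosslinking, but you should still get roughly fourfold expansion with CEP290 in its usual place. Equal brightness is less certain, so if your antibody is weak, fix the second eye briefly and compare. Treat these times as a starting point, because the evidence is modest and the minimum has not been worked out.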